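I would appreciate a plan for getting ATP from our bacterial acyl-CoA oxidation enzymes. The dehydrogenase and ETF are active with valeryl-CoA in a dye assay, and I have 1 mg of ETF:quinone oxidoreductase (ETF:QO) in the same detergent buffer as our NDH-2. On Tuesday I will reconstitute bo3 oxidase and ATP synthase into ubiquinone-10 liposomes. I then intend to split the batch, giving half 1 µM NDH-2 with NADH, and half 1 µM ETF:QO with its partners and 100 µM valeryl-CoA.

Move ETF:QO into Tuesday's reconstitution. Applied later at your dose, it may support respiration while spoiling ATP synthesis, probably by letting protons escape. Sharing a buffer with NDH-2 does not make it equally safe. The approximate limit of 0.5 µM is thinly documented, so test any late addition against NADH-driven ATP.

1. Incubate 4 mg of liposomes in 400 µL with 0.5% cholate on ice for 10 minutes.
2. Mix in about 200 µg ATP synthase, followed by 35 µg bo3 and 120 µg ETF:QO. Allow 15 minutes at 4 °C in 500 µL.
3. Run a cold desalting column, pellet (100,000 × g, one hour), and resuspend in 200 µL.
4. Prepare a control omitting ETF:QO, and check that both batches perform alike with NDH-2 and NADH.
5. Use about 4 µM each of ETF and dehydrogenase, and raise valeryl-CoA to 5 mM. With yields near one percent, 100 µM could be undetectable.
6. Confirm oxygen uptake separately, and report only ATP lost on uncoupling with gramicidin.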